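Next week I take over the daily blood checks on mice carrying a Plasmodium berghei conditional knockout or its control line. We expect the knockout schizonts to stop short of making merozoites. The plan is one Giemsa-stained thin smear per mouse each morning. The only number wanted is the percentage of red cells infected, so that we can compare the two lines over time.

An arrested schizont makes me wonder whether I need a second stain. When rodent malaria parasites stall without merozoites, Hoechst can show many more foci than Giemsa shows nuclei, and the same defect can look mild or severe depending on which is counted. If I were asked for nuclei per schizont, I would report both, and I would want to see the nuclear envelope before saying whether the last division had happened.

But the unit I am counting is the red cell. A cell whose parasite has four visible nuclei is one infected cell, and so is a cell whose parasite has twelve foci. Disagreement about the inside of the parasite changes neither my numerator nor my denominator.

So I will fix and stain the smears as usual, code the slides and choose fields where the red cells lie in a single layer. For each mouse, I will divide infected red cells by total red cells counted and multiply by 100, keeping the sampling hour constant. Giemsa alone is enough, and the plan stays as it is.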